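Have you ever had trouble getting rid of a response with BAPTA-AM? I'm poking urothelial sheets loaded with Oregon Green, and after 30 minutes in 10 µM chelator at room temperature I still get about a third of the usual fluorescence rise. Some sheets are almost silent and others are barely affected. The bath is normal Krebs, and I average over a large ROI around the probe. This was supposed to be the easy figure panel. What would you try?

Incomplete loading is my best bet, especially with that much variation between sheets. Your conditions are fairly mild, and umbrella cells take up AM esters poorly. Even well loaded BAPTA can be overwhelmed if the probe tears a membrane and lets in bath calcium.

I'd work through these in order:

1. Improve the loading. Try 25 to 50 µM BAPTA-AM with 0.02 to 0.04% Pluronic for 45 to 60 minutes at 37 °C, then wash for 20 to 30 minutes. Use a fresh aliquot in dry DMSO, expose both faces of the sheet and match the vehicle in controls. If Oregon Green also leaks out, add 1 mM probenecid to both groups, remembering that it blocks pannexin channels and may reduce spread.

2. Check for puncture. Fix the probe's speed and travel from first contact, and include propidium iodide in the bath. Exclude pokes that cause nuclear staining or abrupt dye loss, using the same rule in both groups.

3. Check for movement. Indentation shifts cells through focus, which a single wavelength dye can report as a rise. Suspect this if the signal follows the probe exactly. Measure after withdrawal, or ratio against a red cell tracer.

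The quickest way to separate these is to reanalyse your existing movies with one ROI on the poked cell and rings around it. A delayed rise that still spreads suggests underloading, a sustained bright centre suggests damage, and instant bright and dark edges suggest movement. Look at raw fluorescence too, because BAPTA can lower the baseline and inflate ΔF/F.

If a response persists, pretreat with 1 µM thapsigargin and switch briefly to calcium-free Krebs with 0.5 mM EGTA. Anything surviving that is very unlikely to be calcium.

For the panel, plot the poked cell and its neighbours separately. Silent neighbours around a small central response would be a perfectly convincing result.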